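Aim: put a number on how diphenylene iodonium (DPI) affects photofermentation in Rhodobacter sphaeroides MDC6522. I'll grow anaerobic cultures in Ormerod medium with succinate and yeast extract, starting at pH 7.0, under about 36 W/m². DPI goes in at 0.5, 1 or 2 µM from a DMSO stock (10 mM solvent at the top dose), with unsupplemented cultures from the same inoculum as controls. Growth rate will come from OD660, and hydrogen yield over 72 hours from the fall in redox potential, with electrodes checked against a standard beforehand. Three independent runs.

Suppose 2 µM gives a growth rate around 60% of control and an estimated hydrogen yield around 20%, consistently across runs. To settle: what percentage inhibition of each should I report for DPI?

Let's write down what differs between the bottles. The top-dose culture gets 2 µM DPI plus 10 mM DMSO, while the control gets neither. That is only about 0.07% solvent by volume, so we would hardly expect toxicity. But Rhodobacter sphaeroides typically carries DMSO reductase, and under anaerobic conditions DMSO is an electron acceptor. It can draw off reducing power that would otherwise reach nitrogenase and become hydrogen.

How big is that sink? Each DMSO takes two electrons, as does each H₂, so we could divert up to 10 mmol of hydrogen per litre, roughly 240 mL. Against batch yields of very roughly a few to a few tens of mmol per litre, that is substantial, and 72 hours allows ample time to induce the enzyme. Growth could shift too, though probably less and in either direction.

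Next we look at the readout. Redox potential responds to the culture's overall electron balance and pH, so DMSO reduction could blunt its fall out of proportion to the hydrogen lost. Checking the electrodes against a standard cannot correct that.

So we can't yet report either percentage for DPI itself. The 40% lower growth rate and 80% lower redox-estimated yield describe DPI plus DMSO, and the 80% probably overstates DPI's contribution. We should match DMSO across all doses and a vehicle control, preferably at a much lower concentration, or use a dilute aqueous DPI chloride stock. Then we measure hydrogen directly, by gas volume and chromatography, and calculate both inhibitions against the matched control.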